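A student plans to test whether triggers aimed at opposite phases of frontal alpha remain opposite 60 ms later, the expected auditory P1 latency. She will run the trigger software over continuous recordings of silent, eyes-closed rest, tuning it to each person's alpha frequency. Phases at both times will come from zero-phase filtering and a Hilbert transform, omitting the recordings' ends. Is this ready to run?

A mismatch in alpha frequency would spoil the aim, but individual tuning deals with it. The analysis also lets later samples contribute to each phase, which matters when a strong event follows every trigger. After loud sounds, opposite conditions can seem only about 40° apart at P1, against 170° causally, despite accurate targeting. The probable cause is the evoked response being smeared backward.

That requires an evoked response, however, and these triggers are merely marks on a recording made in silence. What follows each mark is the same ongoing rhythm that she wants to measure.

Zero-phase filtering suits such data, and the plan can run as written. She should filter the continuous record, read the angles at each trigger and 60 ms afterward, and compare the conditions' circular means.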